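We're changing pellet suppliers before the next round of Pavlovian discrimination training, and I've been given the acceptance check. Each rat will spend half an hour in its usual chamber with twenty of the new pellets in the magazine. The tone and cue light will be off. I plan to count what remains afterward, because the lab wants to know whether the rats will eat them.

I should count the leftovers and use pellets eaten as my only outcome. One measure would worry me if I were deciding whether these rats could distinguish a rewarded cue from an unrewarded one. Some show that in magazine entries, some in time and some in latency, so I'd report all three. But this session has no cues, and the question is consumption, which the count measures directly.

First, I'll agree on a pass mark with the lab. I'll propose at least eighteen of twenty pellets eaten on each of two days, as a practical rule for our own use.

Second, I'll put a few new pellets in the home cages the day before, since rats can be wary of unfamiliar food. I'll keep the normal feeding schedule and run the check at the hour planned for training.

Third, I'll clear each magazine, floor and waste tray of old food, count twenty intact pellets into the cup, and note the rat, chamber and pellet lot.

Fourth, I'll give each rat its thirty minutes, return it to its cage, and collect everything left in the cup, on the floor and in the tray. A dropped pellet counts as uneaten. I'll estimate fragments to the nearest half pellet.

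Fifth, I'll subtract the leftovers from twenty and record the result for each animal, so that an average doesn't conceal one that refuses the food. Then I'll clean the chamber and repeat the procedure the next day.

Finally, for any rat below the mark, I'll check its weight, teeth and water supply, and offer the old pellets under the same conditions. That will help me tell poor appetite from dislike of the new product.

If the rats meet the mark, I'll approve the pellets on the counts alone.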